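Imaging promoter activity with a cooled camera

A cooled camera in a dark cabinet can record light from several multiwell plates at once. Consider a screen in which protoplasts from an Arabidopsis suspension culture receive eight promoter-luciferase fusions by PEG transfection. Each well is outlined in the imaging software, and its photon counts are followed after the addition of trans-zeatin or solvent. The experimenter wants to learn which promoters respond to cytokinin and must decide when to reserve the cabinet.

Image on the day of transfection, supplying luciferin about 6 hours after the final wash and hormone an hour later. Next-morning images are brighter, but the plasmids make luciferase all night without hormone, and this store probably conceals new synthesis. With background B and induced signal S, fold induction is 1 + S/B. Most of the response can thus disappear, whatever the detector, even while native target genes remain inducible. Dividing by the first frame cannot restore it.

Hold the cells near 25°C, then distribute each transfection into at least four mock and four treatment wells. Add 200 µM D-luciferin and image every 5 minutes for an hour, confirming that the groups match. Apply 1 µM trans-zeatin or solvent and continue immediately, for up to 10 hours. Integrate the curves from treatment onward, and report the ratio and difference of treated and mock areas.

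This schedule rests on one culture. For unfamiliar promoters, try rests of 4, 6 and 8 hours alongside overnight, and keep whichever separates the groups best relative to noise.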